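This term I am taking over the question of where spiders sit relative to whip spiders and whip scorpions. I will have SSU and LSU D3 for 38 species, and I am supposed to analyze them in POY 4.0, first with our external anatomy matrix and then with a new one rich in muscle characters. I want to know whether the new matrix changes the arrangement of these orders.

Ordinarily I would leave every nucleotide free to align, but then exchanging matrices could also change my sequence homologies throughout and wipe out a molecular clade. I need a common foundation for both runs. I will hold structure-aligned sites constant and give POY only the ambiguous pieces to optimize. From the complete structural approach I can expect quicker searches and, with costs equal, less movement among orders, though I cannot claim better accuracy. I will run both matrices that way and regard any branch on which they differ as still open.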